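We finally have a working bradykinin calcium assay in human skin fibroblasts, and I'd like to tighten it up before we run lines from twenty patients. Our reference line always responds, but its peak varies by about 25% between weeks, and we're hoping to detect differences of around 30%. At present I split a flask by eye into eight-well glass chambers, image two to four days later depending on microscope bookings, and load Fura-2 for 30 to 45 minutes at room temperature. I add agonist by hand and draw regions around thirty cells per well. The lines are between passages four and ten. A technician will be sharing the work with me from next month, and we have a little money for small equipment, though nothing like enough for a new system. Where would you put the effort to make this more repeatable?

I'd put most of the effort into cell density and time in culture. Both affect bradykinin responses, and splitting by eye and waiting two to four days lets both drift. Count the cells, seed about 10,000 to 15,000 per well, and always image at the same interval, say 72 hours, working backwards from the microscope booking. Use 0.5% serum for the final night, after checking that it suits your reference line. Leaving chambers level on the bench for fifteen minutes after seeding helps cells settle evenly.

Next, narrow the passage range. Bank every line and assay within a window such as passages five to seven, matched between patients and controls. Freeze plenty of reference vials at one passage, reserve one serum lot, and test for mycoplasma.

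Fix Fura-2 loading at your usual concentration for 40 minutes, followed by 20 minutes for de-esterification, at a measured temperature. Use single-use aliquots of dye and bradykinin, with the peptide in low-binding tubes. Hand addition is fine if you add an equal volume of twice-concentrated agonist, which mixes more reproducibly than a small drop. Run one near-maximal dose and one near the EC50 to separate capacity from sensitivity.

Spend the money on a basic cell counter, then an electronic pipette with a slow dispensing speed. Select cells from the baseline image, blind to identity and ideally by script, and report the background-corrected ratio change and the fraction responding. Thirty cells per well is plenty, since extra days will buy more precision than extra cells.

Run each line on at least three independent days in duplicate wells, with patients, controls and the reference in every session. Include day in the analysis and treat each donor as the biological replicate. Before starting, have both you and the technician run the reference from one written protocol for three weeks, aiming for variation of 10 to 15%. If it stays higher, use that estimate to work out how many more days each line needs.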